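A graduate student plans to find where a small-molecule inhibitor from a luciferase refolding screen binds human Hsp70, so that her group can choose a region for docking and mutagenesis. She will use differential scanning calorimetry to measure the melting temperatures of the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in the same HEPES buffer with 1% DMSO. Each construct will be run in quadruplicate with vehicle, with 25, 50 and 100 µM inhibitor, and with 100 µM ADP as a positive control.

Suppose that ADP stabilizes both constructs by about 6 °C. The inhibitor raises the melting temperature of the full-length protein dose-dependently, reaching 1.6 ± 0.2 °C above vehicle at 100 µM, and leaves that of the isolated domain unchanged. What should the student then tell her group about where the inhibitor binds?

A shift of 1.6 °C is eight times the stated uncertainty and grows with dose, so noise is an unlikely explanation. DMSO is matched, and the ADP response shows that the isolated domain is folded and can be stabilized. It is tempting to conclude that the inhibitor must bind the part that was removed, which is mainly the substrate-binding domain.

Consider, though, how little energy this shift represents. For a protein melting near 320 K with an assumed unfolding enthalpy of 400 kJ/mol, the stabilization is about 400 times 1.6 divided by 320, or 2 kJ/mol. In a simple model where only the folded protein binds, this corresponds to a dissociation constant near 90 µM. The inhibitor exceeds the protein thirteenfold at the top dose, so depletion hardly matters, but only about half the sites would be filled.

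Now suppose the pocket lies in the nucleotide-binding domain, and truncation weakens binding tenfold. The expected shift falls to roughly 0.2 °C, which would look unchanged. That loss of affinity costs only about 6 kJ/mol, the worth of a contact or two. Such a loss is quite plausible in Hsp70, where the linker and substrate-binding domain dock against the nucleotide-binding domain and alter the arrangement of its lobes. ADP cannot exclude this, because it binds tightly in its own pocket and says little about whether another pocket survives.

All of that arithmetic assumes a single site, however. Has she shown that one exists? A stabilization of 2 kJ/mol could also come from several feeble contacts with hydrophobic surfaces, which a chaperone's substrate-binding region is likely to offer. Those contacts would increase with dose and disappear on truncation. Four replicates would reproduce them just as faithfully as binding in a pocket.

A useful comparison is a molecule expected to stick indiscriminately. She should run the detergent CHAPS at 25, 50 and 100 µM on both constructs, well below where it forms micelles. Its effect cannot be assumed, since results differ among proteins and labs, even in direction. A matching pattern would mean that the scans cannot distinguish her inhibitor from a nonspecific binder. Whatever it shows, she needs an independent titration, such as surface plasmon resonance, that levels off at a sensible stoichiometry.

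Her message to the group should be that the shift is real but may be nonspecific, and that no region should be chosen for docking or mutagenesis yet.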